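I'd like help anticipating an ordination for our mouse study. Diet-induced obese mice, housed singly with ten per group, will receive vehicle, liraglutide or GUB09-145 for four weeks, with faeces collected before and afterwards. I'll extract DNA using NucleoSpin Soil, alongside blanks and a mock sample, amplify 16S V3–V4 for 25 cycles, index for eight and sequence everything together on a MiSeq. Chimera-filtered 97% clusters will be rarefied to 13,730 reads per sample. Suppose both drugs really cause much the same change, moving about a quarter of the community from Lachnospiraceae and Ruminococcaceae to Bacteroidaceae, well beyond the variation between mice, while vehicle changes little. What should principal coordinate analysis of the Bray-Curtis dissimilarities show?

The obvious expectation is two clouds, with the post-treatment samples from both drugs in one, and all the baseline samples plus the post-treatment vehicle samples in the other. Moving a quarter of the community corresponds to a Bray-Curtis dissimilarity of roughly 0.25 before adding individual variation and sampling noise.

Primer bias or limited resolution could undo this if the assay largely missed the changing organisms or merged those increasing with those decreasing. Neither applies here. Standard V3–V4 primers amplify all three families well, and 97% clusters readily separate Bacteroidaceae from the other two. Differences in amplification efficiency apply to every sample, so they may alter the size of the shift somewhat without erasing it. Your 13,730 reads are ample for such abundant groups.

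The expected pattern therefore holds. Liraglutide and GUB09-145 mice should move in the same direction, most likely along the first axis, and overlap with each other at four weeks, clearly apart from baseline, while vehicle mice stay near where they began.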